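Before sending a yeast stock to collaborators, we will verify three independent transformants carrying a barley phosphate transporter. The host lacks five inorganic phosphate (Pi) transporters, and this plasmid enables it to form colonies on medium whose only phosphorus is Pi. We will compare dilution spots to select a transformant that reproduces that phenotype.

The analysis will use standard Pi-only plates. Additional plates containing 1 mM glycerol-3-phosphate (G3P) are warranted before a nonrescuing candidate is declared inactive, because such a protein can outgrow the empty vector with both sources present. That observation extends no further than EgPT8 and plates evaluated by eye. Our barley construct already supports colonies on Pi alone, so the ordinary selection answers our question directly.

Each transformant will be grown in selective medium with 1 mM G3P to an OD600 of 1, starved in phosphate-free medium for 4 hours, and adjusted to 0.5. Tenfold dilutions will be spotted beside the empty vector and a known transporter, and growth will be recorded after three and six days.

A plate will be valid if the known transporter grows and the vector does not. Invalid plates will be repeated with freshly prepared cells. We will accept transformants that clearly grow on valid Pi-only plates and send one of them to our collaborators.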